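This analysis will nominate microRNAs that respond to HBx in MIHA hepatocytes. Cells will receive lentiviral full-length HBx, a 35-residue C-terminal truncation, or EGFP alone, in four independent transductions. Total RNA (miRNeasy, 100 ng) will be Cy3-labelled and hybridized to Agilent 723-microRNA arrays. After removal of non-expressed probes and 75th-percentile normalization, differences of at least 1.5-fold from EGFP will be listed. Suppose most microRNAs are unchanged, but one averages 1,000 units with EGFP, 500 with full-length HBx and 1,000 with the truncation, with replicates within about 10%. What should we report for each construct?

Let's imagine that we nominate this microRNA and it later proves unresponsive, although our replicates agreed and the arrays looked good. Working backwards, we need an error that follows the construct, because random labelling or hybridization noise would already appear in the 10% scatter among independent transductions.

Normalization is our first candidate. For scaling alone to turn 1,000 into 500, it would have to be wrong by twofold in the full-length samples, and it would drag the other microRNAs down too. Most are unchanged, which is just the condition under which 75th-percentile scaling works well. A uniform shift in all microRNAs could be hidden, but this one would still have halved relative to the rest.

Next we come to labelling and hybridization. Their efficiency does depend on sequence, but we are comparing the same sequence on the same probes with the same dye, so that bias largely divides out. To fool us, it would have to halve this particular signal in all four full-length samples while sparing the other groups and most other probes. That is unlikely if we spread the constructs across slides and labelling batches. A borderline 1.5-fold change near background would deserve more suspicion than this reproducible twofold one.

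Finally, we could misread the truncation if that protein were poorly expressed, since the array would then look just like EGFP. Nothing here points to that, and it would leave the measured ratios intact, but we should confirm comparable expression before saying that the missing residues are required.

We should therefore report the microRNA as downregulated twofold by full-length HBx, with a ratio to EGFP of 0.5 and a log2 change of −1, which passes our cutoff. For the truncation, we report no detectable change, with a ratio of 1.0, and leave it off that list. It is a sound candidate for repression that depends on HBx's C-terminal 35 residues.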